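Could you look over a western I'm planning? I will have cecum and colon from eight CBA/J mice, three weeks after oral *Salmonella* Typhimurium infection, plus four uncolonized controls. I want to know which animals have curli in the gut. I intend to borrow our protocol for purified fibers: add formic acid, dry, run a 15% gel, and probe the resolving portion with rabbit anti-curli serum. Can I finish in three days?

Allow a week. A single acid exposure suits purified fibers, but in colon from infected mice it leaves anti-curli signal in the wells, which you would be throwing away. You could call a curli-containing mouse negative while your standard looked perfect.

Grind each organ separately in liquid nitrogen and boil 50 mg for 10 minutes in 500 µL of 1× SDS sample buffer. Collect the pellet at 25,000 × g for 5 minutes and give it two water washes.

The main change comes next. Add 500 µL of 90% formic acid in a fume hood, freeze for an hour at −80°C, and lyophilize for 24 hours on acid-compatible equipment. Do that three times altogether.

Take up the residue in 50 µL of buffer, spin for 2 minutes, and load 20 µL of supernatant without boiling. Transfer the entire gel, wells and all. Treat your controls identically, because well staining can be nonspecific and is inconclusive alone.

Don't expect bands from every infected mouse. Count those with monomer or dimer as positive, and list the others as "CsgA not detected."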